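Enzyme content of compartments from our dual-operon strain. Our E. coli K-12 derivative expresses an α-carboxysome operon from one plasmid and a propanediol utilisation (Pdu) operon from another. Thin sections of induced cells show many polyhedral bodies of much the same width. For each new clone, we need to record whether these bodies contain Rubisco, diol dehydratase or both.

A compartment preparation contains only the particles that its procedure selects. Despite similar sizes and shared shell proteins, either type can go undetected in the other's purification.

1. Divide the culture before lysis, because the procedures already differ at that stage.
2. Give one half the standard carboxysome procedure: sonication with CelLytic B, clarification, pelleting at 47,000 × g and a 10–50% sucrose gradient. This targets Rubisco particles.
3. Give the other the standard Pdu procedure: B-PER II and lysozyme, clarification and pelleting at 20,000 × g. This targets dehydratase particles.
4. Keep both recipes unchanged. Their selectivity is unexplained, so a compromise may lose a population.
5. Assay both enzymes and blot both shell families in each product, since shells alone do not identify cargo. Confirm integrity by electron microscopy.
6. Trace missing activity through the lysate and discards, because unrecovered enzyme may still be encapsulated.
7. Put single-operon strains through both procedures, since selectivity is established only in Salmonella.
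8. Image both cargoes in intact cells, because purification could miss particles holding both.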